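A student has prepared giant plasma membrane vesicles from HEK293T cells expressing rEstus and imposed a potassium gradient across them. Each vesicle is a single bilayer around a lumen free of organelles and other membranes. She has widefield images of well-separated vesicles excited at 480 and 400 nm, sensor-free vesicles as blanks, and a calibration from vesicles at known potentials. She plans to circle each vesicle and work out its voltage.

The natural first move is to average each entire vesicle, subtract the blank, and divide. To see whether that works, write each corrected intensity as surface signal S plus internal sensor signal I:

R = (S480 + I480)/(S400 + I400).

In intact cells, compartments that look dark at 480 nm can contribute substantial voltage-insensitive I400. That lowers R, mimics depolarization, and makes membrane-only measurement necessary.

These vesicles contain no compartments, so both I terms vanish and R = S480/S400. She should circle whole vesicles as planned and read their voltages from the identically analyzed calibration.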